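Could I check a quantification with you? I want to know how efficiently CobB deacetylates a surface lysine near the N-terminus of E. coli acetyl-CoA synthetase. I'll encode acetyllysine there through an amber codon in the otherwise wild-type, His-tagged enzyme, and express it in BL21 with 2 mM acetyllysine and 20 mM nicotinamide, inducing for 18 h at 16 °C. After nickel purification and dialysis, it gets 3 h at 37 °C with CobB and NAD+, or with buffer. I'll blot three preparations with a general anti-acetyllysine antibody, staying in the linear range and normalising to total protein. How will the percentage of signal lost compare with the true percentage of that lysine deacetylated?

The two percentages will match if essentially all the signal comes from your engineered lysine, so I'm wondering what else the host will acetylate. For many recombinant proteins, that background would be small beside a fully occupied, encoded site. But Acs is the classic substrate of the E. coli acetyltransferase Pat, which modifies its catalytic Lys609, and CobB normally reverses this. You are keeping Lys609 and inhibiting CobB with nicotinamide for 18 h, so acetylation there could accumulate appreciably. Acetyl phosphate may add smaller amounts elsewhere.

Your antibody will see these sites too, and dialysis removes the nicotinamide while leaving the acetyl groups. Your added CobB should then strip Lys609 efficiently. As an illustration, if Lys609 gave 40% of the starting signal and was fully cleared, while your site was 20% deacetylated, you would see a 52% loss. Resistant background sites would pull the other way. Linear exposure and protein normalisation cannot separate these contributions.

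I'd put the amber codon into a K609R background and run K609R without the amber codon alongside, grown identically and treated with and without CobB, to measure the remaining background. Alternatively, quantify your site's peptide by mass spectrometry.

As it stands, the signal loss is a weighted average over several lysines. It will most likely overstate deacetylation at your site, especially if that site is a poor CobB substrate.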